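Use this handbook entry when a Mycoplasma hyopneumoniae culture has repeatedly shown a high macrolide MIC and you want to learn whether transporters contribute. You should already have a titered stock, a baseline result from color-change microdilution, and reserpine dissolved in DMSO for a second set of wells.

1. Start with 5 µg/mL final reserpine, since this can spare growth while reducing some MICs by hundreds of times.
2. Do not copy 20 µg/mL from other mycoplasma protocols. It hinders this species directly, and the late color change can imitate efflux.
3. Compare reserpine alone with matched DMSO by color timing and daily counts for 96 hours, because evidence across strains is limited. Lower the dose if growth lags.
4. Once growth matches, compare paired MICs. A reproducible fall of at least fourfold suggests efflux, while no fall may simply reflect incomplete blockade.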